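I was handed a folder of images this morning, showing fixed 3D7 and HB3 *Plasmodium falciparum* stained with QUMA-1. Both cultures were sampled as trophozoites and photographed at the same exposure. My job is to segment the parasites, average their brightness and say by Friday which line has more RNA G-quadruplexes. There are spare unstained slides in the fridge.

Can I call that brightness RNA? The dye's selectivity comes from human cells. Limited evidence suggests that in this parasite much of the signal is nuclear and DNase-sensitive, with only some RNase-sensitive, so my averages would overstate RNA.

I'll permeabilise the spares and give each line DNase, RNases A and T1, or buffer for an hour at 37°C. Then I'll stain, checking DNA removal with DAPI. I'll compare only the signal that RNase removes and DNase leaves. If that isn't ready by Friday, I'll report fluorescence, probably including substantial DNA signal, and leave the RNA question open.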